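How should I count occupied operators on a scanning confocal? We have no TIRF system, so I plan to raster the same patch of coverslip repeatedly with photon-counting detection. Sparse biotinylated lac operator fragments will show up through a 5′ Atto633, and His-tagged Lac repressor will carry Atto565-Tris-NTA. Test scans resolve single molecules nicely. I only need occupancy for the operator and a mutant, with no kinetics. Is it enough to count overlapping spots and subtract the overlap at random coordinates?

Map the DNA first, then clip off its Atto633 with a restriction enzyme before adding repressor. Your protein label has been reported to stick to that dye, and such contact would look like an occupied operator on any microscope. Random coordinates only tell you about chance overlap and surface sticking. Parking the beam on each spot to bleach it is no guarantee either, since the damaged dye goes nowhere.

The main job is reordering your fluorescent primer with a site such as NdeI about six bases in from the 5′ end. Biotin stays on the other primer. Amplify operator and mutant, and make sure that the enzyme cuts each once, taking off ten or so nucleotides while sparing the repressor's footprint and the DNA around it.

On a practice coverslip, work out how much enzyme and time it takes for the spot count to stop falling, with a buffer-only sample to account for bleaching. You can hope to lose about nineteen spots in twenty. Stain afterward to see that the DNA itself is still attached.

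For the real run, add one template and scan, then add the other and rescan the same patch. Use low power and include marker beads. Shutter the lasers, leave the sample where it is, and digest. Rinse away the enzyme, its buffer, and the loose ends. Scan again, realign on the beads, and ignore any molecule that is still visible.

Now start your scan series and inject repressor. Count signals at the remembered locations, taking the tolerance from your own localization offsets. Around 40 nm suits very good registration, but your scanner may need more.

Be aware that the sticking has only been described qualitatively, for this pair on polystyrene, and was not shown to outlast bleaching. Run digested and undigested mutant against free label and labeled repressor. If they look the same, save yourself the digest.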